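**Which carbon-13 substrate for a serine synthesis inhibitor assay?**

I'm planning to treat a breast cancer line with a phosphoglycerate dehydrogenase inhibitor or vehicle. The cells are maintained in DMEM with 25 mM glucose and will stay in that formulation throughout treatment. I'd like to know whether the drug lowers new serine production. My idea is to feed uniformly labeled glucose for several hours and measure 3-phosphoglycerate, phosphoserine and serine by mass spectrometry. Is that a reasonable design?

**Best answer**

Replace the medium's glucose with [U-¹³C₆]glucose at the same 25 mM, and keep everything else the same, including the drug or vehicle. Your design is the standard one, and it suits your question.

Tracer choice takes more thought when cells are grown on galactose. There, labeled glutamine can put little label into 3-phosphoglycerate, and a brief glucose pulse can be the better option even though it introduces a sugar the cells weren't growing on. Your cells grow on glucose and are treated on glucose, so the tracer is simply a labeled version of their usual carbon source.

Label both groups for the same length of time, wash, and extract with cold 4:1 methanol/water. After natural-abundance correction, calculate the fully labeled fraction of each metabolite as M+3 divided by the sum of M+0 through M+3. Less labeling of phosphoserine and serine, with similar labeling of 3-phosphoglycerate, indicates that the drug reduces synthesis downstream of that precursor. Go ahead with the several-hour incubation you planned.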